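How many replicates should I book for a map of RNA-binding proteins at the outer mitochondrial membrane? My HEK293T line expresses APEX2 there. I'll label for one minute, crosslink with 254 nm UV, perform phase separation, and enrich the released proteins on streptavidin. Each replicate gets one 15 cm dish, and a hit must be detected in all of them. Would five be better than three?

Before counting replicates, notice that you have two selections in series. Their yields multiply, so a weak first step leaves the second with a fraction of a fraction. Repeating the process doesn't put any more material into each measurement.

Streptavidin can only retrieve what crosslinking has preserved, and UV preserves rather little, probably because most bound protein molecules never form a link. Real binders near the detection limit will come and go between runs. Under your rule, five replicates would discard more of them than three, making the membrane look poorer in binders than it is.

Improve the capture before you book. Mild formaldehyde brings through much more protein than UV, with release still requiring RNase and with histone H3 and actin still excluded. Do the peroxidase labeling first, because prior fixation degrades spatial specificity. Then give 0.1% formaldehyde in PBS for 10 minutes, followed by 125 mM glycine for 5 minutes. Pilot this against UV, with uncrosslinked and no-RNase controls, and choose the replicate number from the variation you see. Save UV for establishing which important hits bind directly.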